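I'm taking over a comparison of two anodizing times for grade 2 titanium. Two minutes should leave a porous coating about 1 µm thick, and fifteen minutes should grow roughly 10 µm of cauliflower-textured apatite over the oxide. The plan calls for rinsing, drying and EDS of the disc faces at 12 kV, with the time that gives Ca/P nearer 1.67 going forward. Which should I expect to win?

These two specimens differ in architecture, and I'd be viewing both from the outside only. A probe that reaches through a thin layer reports its surroundings too, while one aimed at a lumpy surface may be swayed by the lumps. Two readings can then be wrong by different amounts, even at identical settings.

The beam reaches about 1–1.5 µm in dense apatite and farther through pores, so it will sample the entire two-minute coating, inner oxide included. The long treatment escapes that, but may still read high, possibly from calcium-rich deposits or from phosphorus X-rays being absorbed in the texture. If both ratios rise, a calcium-poor film moves toward the target while real apatite moves past it. The two-minute discs could well win without containing any hydroxyapatite.

I therefore won't choose on face-on numbers, which can sit up to about 0.5 above those from sections and reverse a ranking. I'll keep them, add thin-film diffraction, and then polish cross-sections of both coatings for at least three line scans each. For the thick one I'll average the outermost 2 µm at three points per micrometer. For the thin one I'll use 0.5 µm at ten points per micrometer, knowing that some mixing remains. The little evidence available says that sections track diffraction better, so I expect them to favour fifteen minutes, and I'll advance that recipe if both do.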